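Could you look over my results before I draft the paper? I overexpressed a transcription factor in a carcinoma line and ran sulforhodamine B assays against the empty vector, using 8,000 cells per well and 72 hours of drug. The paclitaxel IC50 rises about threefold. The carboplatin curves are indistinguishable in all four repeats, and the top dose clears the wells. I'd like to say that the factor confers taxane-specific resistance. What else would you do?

Your claim rests on the carboplatin negative, so test a longer exposure first. Carboplatin forms DNA adducts slowly, and cells destined to die may linger and stain like survivors. Your repeats would all share that bias. Paclitaxel says nothing about carboplatin's timing, and clearing the top dose doesn't exclude delayed death at lower ones.

The hidden difference could be tenfold or more, although the evidence is slim and the explanation unproven. Some carboplatin differences do show by three days. Here is how to check yours.

1. Set up 72-hour and 120-hour exposures together, with matched vector controls, on at least three separate occasions. This is the essential comparison.

2. Reduce seeding to roughly 2,500 to 5,000 cells per well, and verify that untreated wells grow until the end. Fix a spare plate when you add drug.

3. Add dilutions at the bottom of the series, since the later IC50s will probably be lower.

4. Normalize each line to its own untreated wells on each day. Calculate IC50(overexpressing)/IC50(vector) per experiment, find the mean and confidence interval of the log ratios, and convert back.

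5. See whether different growth rates account for any late gap. Compare GR = 2^[log(T/T0)/log(U/T0)] − 1 between lines, where T is the treated signal, U the untreated signal and T0 the signal at dosing.

6. If the ratio moves with time, confirm it by blotting for cleaved PARP and caspase-3 at 120 hours. Colony formation after washout will test lasting survival. An arm washed at 72 hours and read at 120 helps distinguish extra exposure from extra waiting.

Give the duration beside every ratio. If the late curves also coincide, report no detectable effect over the durations tested. For now, leave out "taxane-specific" and write, "We detected no change in carboplatin response at 72 hours and have not examined longer treatments."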